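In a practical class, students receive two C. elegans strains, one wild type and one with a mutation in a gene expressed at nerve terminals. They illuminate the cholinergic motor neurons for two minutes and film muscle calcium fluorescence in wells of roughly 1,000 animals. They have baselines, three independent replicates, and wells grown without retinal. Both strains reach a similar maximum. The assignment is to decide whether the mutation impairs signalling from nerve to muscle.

Question 1: Do the matching maxima settle the matter?

No. Even a severe failure to fill or prime vesicles can leave the maximum intact, probably because the muscle responds more readily. Continued stimulation presumably drains the usable vesicles, so the informative part of the recording is the fall.

Question 2: What should the students calculate?

They should subtract baseline and the blue-light offset, verify that the retinal-free wells are flat, and compute N(t) = ΔF(t)/ΔF(peak). Fatigue makes the mutant-minus-control curve negative beyond about 20–25 seconds. They should then compare mean N(t) in a late window, such as 90–120 seconds, chosen on pilot controls and fixed beforehand. This score is provisional and needs checking against fresh controls.

Question 3: What would a consistently lower mutant score establish?

Provided peak size and timing are comparable, it would show that the response fatigues early, which is consistent with a presynaptic defect. It would not name the mechanism, since loading and recycling defects can look alike. That distinction needs independent evidence, such as electrophysiology.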